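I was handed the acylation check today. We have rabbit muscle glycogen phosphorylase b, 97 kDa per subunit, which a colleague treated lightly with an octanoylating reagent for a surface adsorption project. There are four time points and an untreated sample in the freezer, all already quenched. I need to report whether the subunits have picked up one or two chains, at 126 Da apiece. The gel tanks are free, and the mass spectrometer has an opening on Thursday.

Normally I would rule out SDS-PAGE from the mass change alone, although that reasoning can fail for small acidic proteins that bind SDS poorly. E. coli GcvH drops to a visibly lower band when octanoylated. Is this such a case? No, my subunit is 97 kDa and migrates predictably enough to serve as a ladder marker. A chain adds about 0.13%, which a gel will not resolve. I will take Thursday's opening, desalt all five samples and look for intact masses 126 and 252 Da above the untreated protein.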